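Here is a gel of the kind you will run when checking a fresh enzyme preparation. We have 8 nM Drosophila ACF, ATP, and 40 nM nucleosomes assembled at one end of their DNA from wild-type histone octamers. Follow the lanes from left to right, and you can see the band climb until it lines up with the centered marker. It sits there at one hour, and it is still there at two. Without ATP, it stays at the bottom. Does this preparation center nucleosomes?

Measure the centered band as a fraction of each lane, and take that plateau at face value. When would you distrust it? You would if only one acidic patch worked and it faced the flanking DNA. Then ACF would carry the octamer past the middle, perhaps over days at this low concentration, and you would want a 90-hour course with an excess-enzyme comparison. But our octamers are wild type, so both patches work and neither direction is favored once the flanks balance. Yes, this preparation centers nucleosomes.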